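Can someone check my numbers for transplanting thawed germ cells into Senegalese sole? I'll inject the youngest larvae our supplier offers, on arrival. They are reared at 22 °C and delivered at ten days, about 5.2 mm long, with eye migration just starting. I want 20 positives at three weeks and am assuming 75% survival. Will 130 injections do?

Best answer: Taking the youngest available hosts can undermine a yield estimate, since a graft may arrive before its destination can accept it. Six-day sole incorporate germ cells less than half as often as larvae entering metamorphosis, possibly because the gonad is receptive only briefly.

That loss requires larvae that are still short of metamorphosis, however. Your supplier's youngest are already at its onset, with the age and length at which roughly 27% incorporation is expected.

The ordinary calculation therefore applies: 20 / (0.75 × 0.27) is about 99 larvae. Injecting 130 should give around 26 positives, which is a reasonable margin. Go ahead on delivery day.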